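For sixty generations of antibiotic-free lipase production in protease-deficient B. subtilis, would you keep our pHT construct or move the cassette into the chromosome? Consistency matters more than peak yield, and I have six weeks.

I would integrate it. Although pHT vectors are relatively stable, sixty unselected generations give plasmid-free cells time to take over. A single copy will probably yield less, but more consistently.

1. In weeks one and two, clone the cassette into an amyE integration vector, including lacI if you want to retain IPTG control. Check your host's markers first: WB800 already resists chloramphenicol and WB800N neomycin, so spectinomycin is convenient.
2. In week three, transform with about 1 µg of linearised plasmid. Pick colonies without halos on iodine-stained starch plates, confirm double crossover by PCR across both junctions, sequence the cassette and freeze three clones.
3. In weeks four and five, passage them without antibiotic under production conditions, alongside the pHT strain. Six 1:1,000 transfers give about sixty generations. Freeze samples as you go, then regrow generations 0, 30 and 60 together and compare activity per OD.
4. Keep week six for repeats.

Leave the seed cultures uninduced, since expression favours non-producing mutants even after integration. If yield is too low, try a stronger promoter or a second copy at lacA. Use a lox-flanked marker if the added resistance gene must come out.

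Keeping pHT is a reasonable fallback if activity holds and roughly 95% of colonies remain resistant at generation sixty, which you can start testing today while you clone. In WB800 or WB800N, also miniprep and digest a few colonies: both carry chromosomal cat and pBR322 sequences that pHT can recombine with, so resistance alone doesn't prove free plasmid remains.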